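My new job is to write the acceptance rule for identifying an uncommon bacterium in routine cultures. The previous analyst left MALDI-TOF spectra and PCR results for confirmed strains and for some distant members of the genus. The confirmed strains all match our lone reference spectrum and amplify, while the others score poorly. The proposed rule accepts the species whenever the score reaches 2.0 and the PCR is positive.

What I lack is the nearest relative. It could pass both tests through shared proteins and primer sites, however badly distant species score. For now, my rule will allow only a genus name unless sequencing establishes the species.

I will obtain sequence-confirmed sister strains, add their spectra, and test whether fresh cultures separate from the target in both scores and a spectral dendrogram. Only then will I allow routine species calls. Other laboratories have had inconsistent results, so this check will tell me whether the problem applies here.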